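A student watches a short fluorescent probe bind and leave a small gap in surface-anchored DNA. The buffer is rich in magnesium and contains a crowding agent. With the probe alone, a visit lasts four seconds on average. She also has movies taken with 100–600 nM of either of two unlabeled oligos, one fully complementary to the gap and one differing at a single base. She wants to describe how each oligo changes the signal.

**1. Can she use four seconds as the dwell time for every movie?**

She should not assume so. That treats the oligo as occupying only empty gaps, yet these concentrations can markedly shorten dwells without any designed toehold. She should anticipate both shorter events and fewer localizations, with far less suppression from the mismatched oligo.

**2. What should she calculate?**

For each oligo and concentration C, including zero, she should count events and fit their durations. With two exponential components of populations a₁ and a₂, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). She can then estimate k from the trial relation 1/τ = 1/τ₀ + kC. Localizations reflect frequency times dwell, so halving both would leave a quarter of the signal. Attributing all of that loss to blocking would exaggerate blocking.

**3. How far can she trust this expectation?**

Findings vary among laboratories, so her own plot of 1/τ is the test. A flat line supports pure blocking. A rising line suggests displacement without proving it, since preventing rebinding too fast to resolve would look similar.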